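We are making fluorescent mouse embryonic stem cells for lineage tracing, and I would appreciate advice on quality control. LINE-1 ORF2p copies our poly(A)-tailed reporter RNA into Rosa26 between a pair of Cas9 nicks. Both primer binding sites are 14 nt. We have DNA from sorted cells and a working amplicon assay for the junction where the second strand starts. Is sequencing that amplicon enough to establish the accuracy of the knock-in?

You need the other junction too, because it is the likelier one to fail. ORF2p is drawn to poly(A) and accepts imperfect primers, which seems to let first-strand synthesis begin on the tail. With sites as short as yours, around half of those junctions could be faulty in fluorescent cells whose opposite end looks excellent.

1. Build a version with both sites near 30 nt, which may raise first-strand accuracy to about four in five without costing insertions. Sites of 50 nt risk lower efficiency.
2. Run the old and new versions in independent replicates. The guidance rests on limited human cell evidence and needs checking in mouse cells.
3. Score each end as indel-free reads over all quality-passing reads. Size selection and alignment must retain gains of tens of bases and losses of 40–80 bp.
4. Search frequent faulty alleles for template sequence lying between the first-strand site and the tail. If that dominates, try lengthening that site. Count deletions apart, and change guides for persistent errors of other kinds.
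5. Choose on accuracy and insertion rate together, then verify both ends and the complete reporter with long reads.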